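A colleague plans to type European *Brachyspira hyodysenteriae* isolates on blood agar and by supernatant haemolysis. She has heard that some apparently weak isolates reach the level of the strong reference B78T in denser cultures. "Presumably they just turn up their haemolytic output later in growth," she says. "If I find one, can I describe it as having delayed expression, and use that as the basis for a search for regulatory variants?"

The pattern she describes is real. An isolate can look weak on agar, lyse significantly less than B78T at OD600 0.25, and be level with it at 0.55. She cannot call that delayed expression, however. Strains may respond differently to density or growth phase, but that explanation is unproven. A steady, middling producer could give the same pattern if B78T has already lysed nearly all the cells and its signal can rise no further.

Her plan should run as follows.

1. Harvest each plate-weak isolate at OD600 0.25 ± 0.05 and 0.55 ± 0.05, with B78T and a known weak strain grown to the same densities. The second harvest matters most, because neither the plate nor the first harvest shows which isolates will stay weak.
2. If she cannot retest everything at once, begin with isolates outside the main core-genome subclade of European weak isolates, and include one member. Ancestry sets the order of work but does not supply the answer.
3. Test the supernatants on sheep erythrocytes, with fresh broth and 2% Triton-X as controls. Read at 450 nm and make a separate comparison with B78T at each density.
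4. For any isolate that draws level, assay twofold dilutions beside those of B78T. A gap that reopens where lysis is partial means that the undiluted match did not show equal activity.
5. For a binary genome comparison, count a match that survives dilution as strong, with a weak/strong flag. Leave the others as weak, and retain the readings from both harvests.

A surviving match would argue against saturation for that isolate, but it would not demonstrate a change in gene expression. She should therefore write "below B78T at OD600 0.25 and comparable at 0.55", offer regulation as a hypothesis, and run the dilutions before committing time to a variant search.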